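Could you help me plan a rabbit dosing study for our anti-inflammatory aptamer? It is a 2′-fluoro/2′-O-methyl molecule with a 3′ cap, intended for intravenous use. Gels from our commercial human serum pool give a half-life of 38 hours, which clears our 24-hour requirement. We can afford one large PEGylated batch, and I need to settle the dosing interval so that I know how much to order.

Hold the order until you know whether that result survives a change of serum. Nuclease activity varies enough between human sera to shift a half-life more than tenfold, and your pool may be mild.

Buy a clinically validated aptamer of similar chemistry, such as capped, unPEGylated pegaptanib. Incubate it alongside your unconjugated lead at 37 °C in at least three separate human sera, plus rabbit serum, none heat-inactivated. Match concentrations and serum fractions. Take a prequenched zero, then samples from 5 minutes to 24 hours. Fit the intact fraction on denaturing gels to exp(−kt), calculate half-life as 0.693/k, and divide your lead's value by the benchmark's for each serum.

As a working rule, scale up if that ratio reaches one in reactive serum and survival in ordinary sera meets your needs. If it repeatedly falls short, redesign first, because PEG may add little nuclease protection.

Then set the interval from a small pharmacokinetic pilot with the conjugate. Circulation time also depends on renal clearance, and matching an eye drug cannot establish intravenous suitability.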